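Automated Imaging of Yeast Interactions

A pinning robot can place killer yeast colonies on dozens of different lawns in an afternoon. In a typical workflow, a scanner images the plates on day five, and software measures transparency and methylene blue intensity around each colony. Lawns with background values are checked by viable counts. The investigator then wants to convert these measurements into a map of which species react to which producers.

All three measurements detect inhibition or death, so their agreement cannot exclude a nonlethal reaction. A surviving lawn may later develop a raised white halo rich in elongated cells. Before mapping a negative, continue scanning until a known halo-forming pair shows its ring. Then use a microscope and a fixed shape criterion to compare elongated-to-normal ratios beside the producer, beside its toxin-cured derivative, and in distant lawn. Credit the toxin only for halos that the derivative lacks. Few pairings have been examined, so establish timing on your own plates. Label early scans alone "no killing detected; morphology not assessed."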